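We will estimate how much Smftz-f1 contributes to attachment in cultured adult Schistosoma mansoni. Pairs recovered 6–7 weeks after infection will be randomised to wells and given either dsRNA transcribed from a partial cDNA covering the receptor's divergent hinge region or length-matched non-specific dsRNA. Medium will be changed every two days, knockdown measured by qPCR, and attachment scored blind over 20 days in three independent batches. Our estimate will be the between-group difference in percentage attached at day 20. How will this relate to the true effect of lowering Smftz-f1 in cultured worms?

I'll follow the dsRNA first. Some stays in the medium and leaves at each change, while some enters the worms and is diced into small RNAs. Silencing in adult schistosomes is generally long-lasting, so losing the external pool needn't end it, and qPCR will show how much transcript remains.

Could those small RNAs silence something else? The non-specific control wouldn't reveal that. However, another transcript would need a close match over roughly 20 bases, substantial knockdown and a role in attachment. The obvious shared sequences encode the conserved DNA-binding and ligand-binding domains, which the hinge fragment avoids. Weaker seed matches are diluted across many different small RNAs, so I consider a meaningful contribution unlikely.

Then I follow the worms into the percentage. Detached animals could be discarded with spent medium, hiding part of the effect, but adults are easily seen and counted, so keeping the starting denominator handles this. Detachment caused by culture itself affects both groups.

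I expect your day-20 difference to be a fair, approximately unbiased estimate of the effect of lowering Smftz-f1 in cultured worms. I would report it alongside the knockdown achieved, since complete loss of the receptor could have a larger effect.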